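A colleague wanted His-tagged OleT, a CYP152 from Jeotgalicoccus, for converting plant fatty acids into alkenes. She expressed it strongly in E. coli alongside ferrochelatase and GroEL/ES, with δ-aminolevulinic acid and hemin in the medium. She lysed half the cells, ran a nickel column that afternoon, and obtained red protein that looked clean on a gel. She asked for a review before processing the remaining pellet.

Incubate the next clarified lysate with hemin for 16 hours before it reaches the column. Even with all those culture additions, about half of an overexpressed CYP152 can lack heme, which neither redness nor a clean gel reveals. Much of that empty protein can still be filled after lysis.

Precipitate nucleic acids from the cleared extract with 0.1% (v/v) polyethylenimine, spin, and assay the supernatant. Add 0.02 mg hemin per mg of total protein, so that 600 mg of protein receives 12 mg. Sensible handling is to dissolve the hemin freshly in dilute NaOH, recheck the pH after adding it, and mix gently in the cold and dark. The next day, spin again, run Ni-NTA and desalt, which also removes surplus hemin.

Expect roughly three-quarters occupancy and half again as much holoenzyme. The evidence for this dose is narrow, so purify an untreated portion too. Compare total activity and heme per enzyme, using pyridine hemochromagen and Bradford assays. Confirm that fatty acid shifts absorbance toward 390 nm, since nonspecifically bound hemin also registers in the heme assay.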